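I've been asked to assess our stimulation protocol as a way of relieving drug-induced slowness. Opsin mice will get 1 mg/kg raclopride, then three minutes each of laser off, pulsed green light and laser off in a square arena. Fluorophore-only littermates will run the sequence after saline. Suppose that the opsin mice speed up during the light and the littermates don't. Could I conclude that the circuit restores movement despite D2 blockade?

I would be taking a negative result from unchallenged animals and applying it to challenged ones. That is risky, because an influence can be invisible at rest and substantial under load. I'm reminded of a mutant of the force-sensing channel PIEZO1 that seems to ignore the drug Yoda1 in resting cells, yet responds strongly to it while the membrane is stretched.

My seemingly inert influence is light delivery, and my load is raclopride. Any movement that the two produce together would be booked as rescue, flattering the protocol. The laser-off periods couldn't warn me, since they contain no light.

And this can happen: under raclopride, mice with no opsin can move more during illumination, enough to resemble stimulated mice. Perhaps the flashes rouse them, though that is untested and the evidence is narrow. So I couldn't draw the conclusion. I'll give both groups drug and vehicle in counterbalanced order, with a washout and identical light. For each session I'll subtract baseline from light-on distance per minute, and I'll claim rescue only if that rise is reliably larger in drugged opsin mice than in drugged littermates.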